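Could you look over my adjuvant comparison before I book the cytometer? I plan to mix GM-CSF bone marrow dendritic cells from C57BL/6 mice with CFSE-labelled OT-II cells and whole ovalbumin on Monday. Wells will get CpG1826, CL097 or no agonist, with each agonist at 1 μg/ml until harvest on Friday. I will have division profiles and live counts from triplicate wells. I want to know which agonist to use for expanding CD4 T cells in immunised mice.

Add inhibitor arms, and leave the final choice to an immunisation. Both agonists suppress proliferation in this co-culture, so expect essentially no division with either on Friday. You could end up rejecting CpG, which boosts expansion in mice.

1. Plate 1×10^5 dendritic cells, 5×10^5 labelled OT-II cells and 25 μg/ml ovalbumin, with and without each agonist.
2. Run every condition with solvent, 40 μM L-NMMA (a nitric oxide synthase inhibitor), 10 μM indomethacin (a cyclooxygenase inhibitor), and both drugs.
3. Include an inhibitor-free set with 0.1 μM ovalbumin peptide in place of protein. Here the agonists separate, with CL097 suppressing more.
4. On Friday, read CFSE dilution, live counts, nitrite and prostaglandin E2 (PGE2).
5. Judge each agonist against antigen alone under the same drug treatment, since the drugs lift that baseline too. Report every arm.

As for why it happens, the cultures make nitric oxide (NO) and PGE2. L-NMMA barely helps, indomethacin helps modestly, and together they restore much more division. The likely reading is that either mediator suppresses when the other is blocked. That is unsettled, however, as 40 μM may just be too little L-NMMA.

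The answer affects which drugs you keep. Before dropping one, titrate an inducible NO synthase inhibitor in a fifth arm until nitrite is at background, with PGE2 still high and antigen-only division intact. If this recovers most proliferation while L-NMMA leaves residual nitrite, L-NMMA was underdosed and you can use full NO blockade alone. If only the pair works well, keep both. If nothing works, rely on the animals.

It does not affect how you pick the adjuvant, because rescued cultures can misrank the two. Immunise OT-II recipients with 25 μg ovalbumin and 20 μg agonist in incomplete Freund's adjuvant, without inhibitors. Day-four lymph node proliferation will not separate them, so choose on splenic OT-II counts at day eleven.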